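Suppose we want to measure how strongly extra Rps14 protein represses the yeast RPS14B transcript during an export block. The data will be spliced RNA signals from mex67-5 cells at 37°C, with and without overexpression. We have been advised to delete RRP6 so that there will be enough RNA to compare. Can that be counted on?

Not without testing. Let the block leave A units of spliced RNA, with fractional repression r. The readings are A and A(1 − r), so their difference, Ar, vanishes into noise as A shrinks. For RPL22B, the block lowers A, while deleting RRP6 raises it and reveals repression, without proven full recovery. Labs' results differ, so measure A for RPS14B in shifted empty-vector cells. If it is comfortably measurable, keep RRP6. If marginal, try the deletion, harvesting while A is ample. Adopt it if A rises and Rps14 lowers the signal; otherwise, try a shorter shift.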